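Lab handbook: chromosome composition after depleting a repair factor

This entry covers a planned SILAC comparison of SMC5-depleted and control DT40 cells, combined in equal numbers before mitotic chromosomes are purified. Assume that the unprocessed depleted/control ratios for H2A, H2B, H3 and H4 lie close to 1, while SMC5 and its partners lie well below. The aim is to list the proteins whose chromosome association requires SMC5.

The usual approach is to analyze the jointly purified sample, and its weakness is that equal cell counts need not yield equal chromosomal material. After SMC2 depletion in DT40 cells, it makes close to half the core histones seem to vanish, and H4 normalization alone is no cure. That pattern calls for separate isolations mixed by DNA. Here the histones already sit near 1.

1. Record the unnormalized histone ratios with the results. They show that there is no general deficit to correct, as expected for SMC5 depletion.
2. Continue combining cells before purification. Both labels then share handling errors, an advantage that separate isolations would give up.
3. Look at the same histones in every replicate. Evidence on which perturbations disturb them is limited, and looking costs nothing.
4. Read reproducible decreases as specific losses. The low ratios of SMC5 and its partners stand against balanced chromatin.

Keep the existing design, run the normal analysis, and compile the list from these data.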